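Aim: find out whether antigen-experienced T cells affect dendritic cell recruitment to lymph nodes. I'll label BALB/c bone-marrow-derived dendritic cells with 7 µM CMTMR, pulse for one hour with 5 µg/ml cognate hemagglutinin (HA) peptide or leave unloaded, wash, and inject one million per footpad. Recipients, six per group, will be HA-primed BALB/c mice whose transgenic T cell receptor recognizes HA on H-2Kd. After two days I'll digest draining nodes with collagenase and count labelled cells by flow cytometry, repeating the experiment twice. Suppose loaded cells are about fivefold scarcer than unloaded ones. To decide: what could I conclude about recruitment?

A labelled cell is counted only if it survives in the footpad, enters the lymphatics, reaches the node, survives there and is recovered by digestion. The two-day count reflects all of these steps, whereas recruitment concerns only arrival.

The main alternative fate is killing. H-2Kd is a class I molecule, so the transgenic cells are predominantly CD8 T cells, and priming generates cytotoxic effector and memory cells. Peptide-pulsed dendritic cells display precisely their target and can be killed in the footpad or after reaching the node, while unloaded cells are spared. A fivefold deficit requires the loss of 80% of loaded cells, which is well within the capacity of abundant primed cytotoxic cells over two days. Killed cells are cleared or excluded as debris, so they look exactly like cells that never arrived.

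Loaded cells could also be left behind in clusters with T cells, or be excluded by a singlet gate. Collagenase digestion followed by EDTA should make this too small to explain a fivefold difference. Dye loss is also unlikely to matter, since both populations are labelled alike and barely divide.

The result would therefore show antigen-dependent loss of recoverable dendritic cells, most likely through cytotoxic killing, and would not establish reduced recruitment. Arrival could be unchanged or even increased. To assess recruitment, loaded cells should be co-injected with differently labelled unloaded cells, and those bystanders compared with unloaded cells given alongside an equal number of other unloaded cells. Normal or increased bystander arrival with selective loss of loaded cells would favour killing, which perforin-deficient primed T cells could confirm.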